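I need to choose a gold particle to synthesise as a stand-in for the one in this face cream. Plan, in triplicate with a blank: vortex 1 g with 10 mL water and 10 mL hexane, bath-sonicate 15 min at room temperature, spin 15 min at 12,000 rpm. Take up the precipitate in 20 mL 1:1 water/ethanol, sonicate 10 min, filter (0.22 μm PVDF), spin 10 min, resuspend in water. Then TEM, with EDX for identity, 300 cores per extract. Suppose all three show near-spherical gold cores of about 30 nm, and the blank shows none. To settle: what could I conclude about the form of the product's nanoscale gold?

The obvious reading is that the cream's nanoscale gold consists of near-spherical cores about 30 nm across. EDX distinguishes them from other dense ingredients, the clean blank argues against contamination, and 900 cores from three agreeing extracts give a good estimate of size and shape.

That would be undone if the extraction had made the spheres, by fusing smaller particles, breaking larger ones or rounding off rods. This would require substantial movement of gold atoms, which generally takes strong heating, an etchant or intense energy input such as pulsed laser light. Water, ethanol and hexane do not dissolve gold. A total of 25 minutes in a room-temperature sonic bath can loosen clumps, but is far too mild to fracture or remodel solid cores of this size. Centrifugation presses particles together and may leave them aggregated, yet their individual outlines remain visible by TEM. Even where bare surfaces joined, the products would be necked pairs and irregular chains, which would look quite different from a consistent population of spheres. The 0.22 μm pores are also about seven times the core diameter, so individual nanoscale rods or plates could pass through and be seen too.

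The solvents can change surface coatings and clustering, but the measurement here is of the metal core, which should survive intact.

The obvious reading therefore holds. I could conclude that the nanoscale gold recovered from the product is near-spherical, with cores of about 30 nm, and that the cores had this form in the cream. I will report the mean diameter, spread and aspect ratio for each extract, then synthesise 30 nm gold spheres as the stand-in. Citrate reduction or seeded growth would suit, with TEM of the batch to match its size distribution to that of the extracts.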